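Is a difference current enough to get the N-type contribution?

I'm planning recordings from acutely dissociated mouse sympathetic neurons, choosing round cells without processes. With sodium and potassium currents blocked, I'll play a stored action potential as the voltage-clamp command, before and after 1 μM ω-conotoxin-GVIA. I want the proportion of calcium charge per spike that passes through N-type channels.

Yes, it is enough. Subtraction runs into trouble when the drug changes the spike that opens the channels. That happens in mouse layer-5 proximal apical dendrites, where N-type block broadens the spike and calcium goes up. Labs see different outcomes elsewhere, which is why freely firing cells need a local waveform check.

Your spike is a stored command. In a compact, well-clamped cell, the membrane follows the same waveform in both conditions, and your blocker is selective for N-type channels.

Compensate series resistance as usual, and remove leak and capacitive currents. Collect a stable baseline, apply the conotoxin until the effect plateaus, and average several sweeps from each period. Use time-matched vehicle recordings to account for rundown. Then integrate the calcium current over the same window in both averages to get the charge, Q:

N-type share = (Q before − Q after) / Q before.

Calculate this for each cell, and report the mean as the N-type share of calcium entry for that waveform.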